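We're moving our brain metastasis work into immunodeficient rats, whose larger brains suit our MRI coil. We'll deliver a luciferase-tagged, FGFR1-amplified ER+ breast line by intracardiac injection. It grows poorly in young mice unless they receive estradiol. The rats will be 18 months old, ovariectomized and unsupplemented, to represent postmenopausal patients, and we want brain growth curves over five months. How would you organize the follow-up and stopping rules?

Start with where your expectation of mild disease comes from. It was formed in hosts that differ from yours in both species and age. A requirement that looks built into a cell line may hold only in the animals used to demonstrate it, so it is an unsafe basis for deciding what to watch. If you arrange everything around brain scans and neurological signs, tumors elsewhere could advance unseen, causing avoidable suffering and cutting your curves short.

In mice, age is known to matter. Animals over a year old can support ER+ metastases outside the brain as well as within it, without estradiol and even without ovaries. That knowledge rests mainly on one amplified line, and there is no established mechanism from which to predict rats. Treat it as a possibility that you need to check.

Run a small pilot in aged rats, intact and ovariectomized, alongside young ovariectomized rats with and without estradiol. Add bioluminescence imaging of the body to your head scans, and look for a sustained rise above a tumor-free animal's background. Deep lesions can be faint in a rat, so examine organs ex vivo regardless. Until the pilot says otherwise, assume substantial systemic disease in the aged groups, and agree stopping rules with your veterinarian for body burden, weight loss, breathing and mobility as well as neurological signs. Then set the main study's length by how long the aged rats stay within those limits.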